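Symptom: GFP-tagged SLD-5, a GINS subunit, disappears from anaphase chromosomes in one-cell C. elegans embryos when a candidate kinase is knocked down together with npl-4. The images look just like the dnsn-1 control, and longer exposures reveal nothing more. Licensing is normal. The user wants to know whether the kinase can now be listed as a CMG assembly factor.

Possible causes: Either CMG never formed, or it formed and was never activated. Both can leave anaphase chromosomes blank.

Remedy: Knock down the kinase alone and image SLD-5 with a histone marker in the maternal pronucleus, beginning as meiosis II ends. Either fault slows decondensation relative to untreated embryos. During that delay, compare the chromosomes with the surrounding nucleoplasm. If SLD-5 reaches the nucleus normally but stays off the chromosomes, list the kinase under assembly. If it remains on them, suspect activation and verify that CDC-45 is also bound.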